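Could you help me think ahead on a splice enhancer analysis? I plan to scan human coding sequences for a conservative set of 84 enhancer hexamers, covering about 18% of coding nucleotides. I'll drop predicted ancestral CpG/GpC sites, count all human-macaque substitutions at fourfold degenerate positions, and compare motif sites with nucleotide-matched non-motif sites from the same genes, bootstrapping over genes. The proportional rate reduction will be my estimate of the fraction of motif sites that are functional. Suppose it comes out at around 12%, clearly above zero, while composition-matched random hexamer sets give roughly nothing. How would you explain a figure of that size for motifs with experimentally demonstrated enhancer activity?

I picture one of these hexamers emerging in a nascent transcript. Whether it matters depends on whether it stays unpaired, binds an SR protein in time, and lies near a splice site that needs help. Often it is redundant, or present simply because it encodes the right amino acids. A reporter shows that it can enhance splicing, without showing that each copy must. Indeed, 84 of 4,096 hexamers would cover roughly a tenth of random sequence.

I do wonder about mutations that turn one enhancer into another, which the bound protein might barely notice. If roughly 10 to 30% of changes were harmless in this way, 12% would become about 13 to 17%. Reaching even half would require about three quarters to be harmless, which is implausible for so sparse a set. Counting motif-disrupting changes separately would measure this.

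Weak selection and constrained control sites would also lower the figure, though I see nothing here suggesting that they conceal a constrained majority.

I would read 12% as real selection, equivalent to about one motif site in eight being strongly preserved, and as a somewhat conservative estimate. Most occurrences are probably incidental, redundant or only weakly useful, which is fully compatible with demonstrated enhancer activity.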